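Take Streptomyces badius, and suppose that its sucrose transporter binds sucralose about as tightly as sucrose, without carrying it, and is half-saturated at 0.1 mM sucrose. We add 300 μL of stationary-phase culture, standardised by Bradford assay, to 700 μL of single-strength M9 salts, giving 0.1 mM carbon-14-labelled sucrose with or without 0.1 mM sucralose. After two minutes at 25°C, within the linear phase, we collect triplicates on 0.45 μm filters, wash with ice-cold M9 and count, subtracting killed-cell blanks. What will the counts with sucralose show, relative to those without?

We expect the blank-corrected counts with sucralose to be about two-thirds of those without, a fall of roughly 33%.

Because sucralose occupies the binding site without being carried, we treat it as a competitive inhibitor, taking its inhibition constant to be about 0.1 mM. With sucrose alone at its half-saturating concentration, uptake runs at 0.1/(0.1 + 0.1), or half of the maximum rate. Adding 0.1 mM sucralose doubles the apparent half-saturation constant to 0.2 mM and leaves the maximum unchanged, so uptake becomes 0.1/(0.2 + 0.1), or one-third of the maximum. One-third divided by one-half gives two-thirds. We do not get a halving because half the transporters were unoccupied to begin with, and sucralose draws on those as well.

We might wonder whether the extra solute could depress uptake through osmotic shock. However, sucralose adds only 0.1 mOsm per litre to a mixture whose salts already supply roughly 200. That is a change of about 0.05%, far too small to stress the cells.

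Since we sample within the linear phase, counts are proportional to uptake rate. Both sets of tubes receive the same biomass and the same labelled sucrose, and the killed-cell blanks remove label that merely sticks to cells or filters. For every 3,000 net counts per minute without sucralose, we should therefore see about 2,000 with it.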